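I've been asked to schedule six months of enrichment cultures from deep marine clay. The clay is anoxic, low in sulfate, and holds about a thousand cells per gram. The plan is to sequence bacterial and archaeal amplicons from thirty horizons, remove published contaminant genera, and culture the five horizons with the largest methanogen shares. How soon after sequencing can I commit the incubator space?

The ranking assumes that one reference list recognises every sort of intruder. But a test developed on one branch of a group can miss other branches, which then get the opposite label by default. I remember that the standard markers for livestock-associated Staphylococcus aureus CC398 recognise the European and North American lineage, so a separate Chinese animal lineage comes out as "human".

My default label is "lives in the clay". Contaminant lists were drawn mainly from bacterial work, whereas extraction blanks can also yield methanogens. I don't know that ours will, but with so few cells I have to suspect it. Filtering would enlarge the error, since removing half the reads doubles every remaining share. My best five horizons could just be the dirtiest extracts, and low sulfate would make them look sensible.

So the booking has to wait on controls, because passing the list cannot show that a methanogen is indigenous. I'll put field, drilling fluid, extraction and no-template controls in the same run, under both primer sets, bands or no bands. I'll compare exact variants in the unfiltered data and check whether any overlap could be leakage from a rich neighbouring sample. Then I'll commit space to horizons whose methanogens are absent from the controls and reappear in an independent extraction.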